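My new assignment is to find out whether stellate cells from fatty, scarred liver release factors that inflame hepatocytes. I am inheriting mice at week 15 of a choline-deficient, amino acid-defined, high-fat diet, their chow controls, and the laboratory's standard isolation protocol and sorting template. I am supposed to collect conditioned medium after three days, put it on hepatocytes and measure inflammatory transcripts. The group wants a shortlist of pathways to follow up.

The shortlist depends on keeping bacteria from growing in that medium. These livers can contaminate one preparation after another even when chow cultures stay clean, probably because gut organisms are already inside. With our standard protocol, I could mistake a response to bacteria for stellate signaling.

1. I will add 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin to the buffers for digestion, washing, the gradient, staining and sorting. Only the opening EGTA perfusion goes without, and the medium gets antibiotics too. Longer-term effects are untested, so controls get identical treatment.
2. I will pilot one mouse beside chow and buffer-only controls and look for bacteria daily. Diet-only growth would prompt liver 16S qPCR. Antibiotics neither guarantee sterility nor remove endotoxin, so I will also test the conditioned medium for both bacteria and endotoxin.
3. For digestion, I will perfuse 50 mL of 375 U/mL collagenase I and 2 U/mL dispase at 6 mL/min, then hold the minced tissue at 37°C for 25 minutes.
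4. After 15 minutes at 600 g, I will remove the floating fat, wash in PBS and run the Nycodenz gradient. Washing in Gey's solution can lose cells.
5. Despite the fibrosis, I expect about a third of the cells to be swollen with droplets, fragile and green under 488 nm excitation. Quiescent cells show only blue at 405 nm, and a blue gate could mix the two. I will set a green gate against chow and sort through a 100 µm nozzle at 25 psi.
6. With 561 nm side scatter displayed linearly, I will inspect trial gates microscopically, favoring medium scatter and distinct droplets. Opaque, diffusely bright cells are probably damaged.
7. I will finish that day and count by hand, budgeting for roughly a quarter of a million cells per liver, about a fifth of them dead.
8. The green cells look stellate but share macrophage features. Before attributing any signal to them, I will co-stain for desmin, CD45 and F4/80, avoiding green labels.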